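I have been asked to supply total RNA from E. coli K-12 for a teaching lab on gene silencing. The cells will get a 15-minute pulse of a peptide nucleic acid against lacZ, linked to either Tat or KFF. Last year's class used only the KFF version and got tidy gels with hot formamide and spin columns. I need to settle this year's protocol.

Use gentle lysozyme lysis, and validate it separately for each complete conjugate. Last year's KFF gels cannot vouch for Tat-PNA, and neither could Tat alone. In Salmonella, the Tat conjugate leaves formamide-extracted 23S and 16S running at the wrong apparent size, which columns do not fix. Whether K-12 behaves likewise is uncertain. I will therefore halve each treated culture, lyse one half in formamide and the other in 0.5 mg/mL lysozyme for 5 minutes, and use matching columns. The class gets the protocol once its rRNA bands line up with untreated ones.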